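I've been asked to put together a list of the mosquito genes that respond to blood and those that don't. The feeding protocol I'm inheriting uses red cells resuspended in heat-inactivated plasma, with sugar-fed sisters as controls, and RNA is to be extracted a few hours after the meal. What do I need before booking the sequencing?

I need an unheated meal too, or my "unresponsive" list could include genes that do respond to blood. In Aedes albopictus, heating human plasma shifts hundreds of genes at six hours and removes the rise in Wolbachia transcripts. My own guess is that this comes from destroying complement. Our system might be affected as well, so I'll split one plasma batch, heat half at 56°C for 30 minutes, and add the same red cells to both. One cohort will supply all three diets, and I'll book enough sequencing to compare the two blood meals directly.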